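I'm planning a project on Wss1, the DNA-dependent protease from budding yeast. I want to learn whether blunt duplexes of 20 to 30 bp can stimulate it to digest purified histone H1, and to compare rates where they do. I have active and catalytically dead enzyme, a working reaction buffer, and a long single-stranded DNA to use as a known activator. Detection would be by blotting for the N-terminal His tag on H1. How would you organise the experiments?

Arrange to see a very small released peptide before you reject any duplex. With the related protease SPRTN, short blunt DNA can trigger a clip of only about 2 kDa from labelled H1's C-terminus. If Wss1 made such a cut, your His tag would stay on a remainder that might run with intact H1. That blind spot is hypothetical, but you can check for it as follows.

1. Add a C-terminal cysteine to your His-tagged H1 and couple Cy5 to it, so one substrate serves both readouts. Remove free dye by size exclusion followed by buffer exchange.

2. Purify each annealed duplex so that residual single strands cannot account for any activity.

3. Set up reactions with no DNA, each duplex and your single-stranded activator, plus matching reactions with dead enzyme. Use your working buffer, with 2 µM protease, 1 µM H1 and 2.7 µM duplex as starting amounts. Sample at 30°C over two hours, including time zero.

4. Run part of each sample on an SDS gel able to hold a 2 kDa peptide, beginning with Tris-Tricine. Leave the front on the gel, and scan from the wells to the bottom before staining. Any fluorescent product that grows above the controls counts as cleavage, regardless of size.

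5. Blot the rest for the His tag. Score any change in Wss1's own band separately from histone cleavage.

6. Compare the readouts. Keep the blot if it shows the duplexes working, and change to Cy5 if only the scan does. If even the single strand gives no products, troubleshoot the enzyme and gel. If it works and a duplex is negative by both methods, record that duplex as inactive toward H1 in your conditions.

7. For each activator, normalise full-length fluorescence to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. Use the fitted k values to compare the duplexes.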